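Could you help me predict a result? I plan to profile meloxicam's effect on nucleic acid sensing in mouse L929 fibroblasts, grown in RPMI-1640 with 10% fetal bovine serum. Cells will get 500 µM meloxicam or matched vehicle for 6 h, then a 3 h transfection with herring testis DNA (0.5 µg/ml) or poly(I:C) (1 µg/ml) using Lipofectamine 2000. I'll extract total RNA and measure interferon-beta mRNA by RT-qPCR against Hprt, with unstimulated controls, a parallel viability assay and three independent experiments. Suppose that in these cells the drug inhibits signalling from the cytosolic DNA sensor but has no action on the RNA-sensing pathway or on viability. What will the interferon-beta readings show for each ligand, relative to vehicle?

Let's follow each ligand from the tube to the Ct value. Both first bind cationic lipid and enter endosomes, from which a fraction escapes into the cytosol. Meloxicam is mostly anionic at this pH, so could it spoil delivery? At 500 µM it greatly outnumbers the roughly 1.5–3 µM of nucleic acid phosphate. However, the complexes are preformed, and a singly charged drug competes poorly with a polymer held by many contacts. They already tolerate serum and over 100 mM salt. We would need a substantial loss of uptake or escape to change the pattern, and we have no particular reason to expect one. Since both ligands use the same carrier, a general delivery failure would also show up in the poly(I:C) arm.

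Once inside, DNA activates cGAS and STING, while poly(I:C) activates MDA5 and RIG-I through MAVS. The routes converge on TBK1 and IRF3, but our premise leaves the RNA route, and therefore this shared machinery, intact. Could the DNA bypass the block by being transcribed into a RIG-I ligand by RNA polymerase III? That mainly concerns AT-rich templates such as poly(dA:dT), so it should contribute little with herring testis DNA. L929 cells respond well to both ligands, and three hours is enough for interferon-beta mRNA to rise.

Finally, we extract that mRNA and divide by Hprt. The drug is largely removed during purification, and Hprt would need to shift severalfold to mimic or hide a strong effect. That is unlikely over nine hours in viable cells, and the raw Ct values would reveal it.

We should therefore see clearly lower DNA-induced interferon-beta mRNA with meloxicam than with vehicle, while poly(I:C)-induced levels remain about the same as vehicle. Unstimulated cells should stay near baseline. The size of the DNA reduction will depend on how completely the drug blocks that pathway.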